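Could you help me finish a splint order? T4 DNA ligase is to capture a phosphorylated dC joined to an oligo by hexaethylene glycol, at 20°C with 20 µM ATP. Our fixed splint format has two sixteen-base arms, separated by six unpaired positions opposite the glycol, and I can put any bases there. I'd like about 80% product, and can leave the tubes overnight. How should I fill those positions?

You needn't fear the complex melting during a long incubation, since sixteen-base arms are ample at 20°C.

The difficulty is that your format imposes a spacer longer than the tether that must cross it. In that position, success probably depends on whether the surplus can buckle. A chain that stays stacked keeps the ends separated, while a loosely stacked one lets them draw together.

Six stacked bases cover roughly 29 Å, and your glycol reaches only 24.5 Å at full stretch. If you chose adenines to imitate a continuous helix, you would get about a tenth ligated even overnight, and might decide that the format was unusable.

Fill all six positions with thymidine. A spacer that exceeds the tether's reach needs to loop out, and six thymidines give about forty times as much product as six adenines at six hours. Two bases would be the best fit, should the format ever change, but you can make up the difference with time. Mix 3.3 µM substrate, 4 µM ligase and 1.25 equivalents each of splint and acceptor. Expect roughly 60% at six hours, and let the reaction run for twenty, when it should be approaching 90%.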